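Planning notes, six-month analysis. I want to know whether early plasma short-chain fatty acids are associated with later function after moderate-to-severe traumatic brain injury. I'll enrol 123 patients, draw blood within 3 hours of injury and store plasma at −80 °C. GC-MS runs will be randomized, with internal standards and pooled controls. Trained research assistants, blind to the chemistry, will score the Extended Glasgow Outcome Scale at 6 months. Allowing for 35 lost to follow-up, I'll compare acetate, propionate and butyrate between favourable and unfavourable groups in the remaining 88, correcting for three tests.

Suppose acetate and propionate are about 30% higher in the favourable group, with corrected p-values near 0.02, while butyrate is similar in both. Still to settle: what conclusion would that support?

GC-MS with internal standards measures each acid against a known reference, and randomizing the runs keeps instrument drift from lining up with outcome. Blood is drawn months before function is scored, and the scorers don't know the chemistry, so neither measurement can steer the other. The three acids are specified in advance and the p-values already allow for three tests. The comparison is therefore a fair test of association.

Losing 35 of 123 patients, about 28%, deserves a moment's thought. It reduces precision, but the p-values already reflect having only 88. Losing more patients with poor outcomes, or more with low acid levels, would not by itself create a difference where none exists. Loss would have to select on acid levels differently in the two outcome groups. As a rough check, if losses were proportionate in both groups, erasing a 30% difference would require the missing patients to show an opposite gap about two and a half times as large. Nothing here suggests that, and neither patients nor assessors know the levels. I'll report the baseline characteristics of those lost as usual.

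The result would support the conclusion that higher plasma acetate and propionate within 3 hours of injury are associated with favourable function at six months in this cohort. I'll give both differences with confidence intervals, since p-values near 0.02 leave the true size fairly uncertain around the 30% estimate. For butyrate, I'll report that no association was detected, with its interval showing how large a difference remains possible. Whether the acids aid recovery, or add to established predictors, are separate questions from the one asked here.

Draft wording: "Among 88 patients assessed at six months, early plasma acetate and propionate were approximately 30% higher in those with favourable outcomes, while butyrate did not differ detectably."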